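An antibody modeller would naturally assume that averaging over many modelled structures gives a binding score a fair test. Yet the same score can predict affinities poorly with one structure-building program and much better with another. Possibly one program samples too few conformations, leaving common errors that averaging cannot cancel.

A perception researcher might similarly trust a preference that recurs across rater groups. But women's preference for slimmer male faces in frontal photographs disappears when they see 3D models from two angles, for reasons still unknown.

The mechanisms may be unrelated, but both researchers have repeated their measurements on material prepared in just one way.

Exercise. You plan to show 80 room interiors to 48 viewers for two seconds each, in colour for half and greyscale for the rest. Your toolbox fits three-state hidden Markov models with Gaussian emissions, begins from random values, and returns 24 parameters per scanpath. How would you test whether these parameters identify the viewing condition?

Solution. The prepared material here is the set of fitted models, and the seed corresponds to the builder or picture format. Fitting once and permuting labels would overstate the security of either verdict. For short scanpaths the seed can settle whether classification is significant, averaging over rooms does not prevent this, and shuffling cannot detect it.

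Build refitting into the design by naming at least ten seeds in advance. Under each, fit every model with consistent state ordering and cross-validate each image, learning the scaling, first principal component and classifier from training data only. Repeat the cross-validation for about 2,000 participant-level label shuffles, which should average near 50%. A modeller may choose the better builder and confirm it on new variants, but you must not choose a winning seed. Report each one's accuracy, chance level and p-value, and treat inconsistent significance as a fragile result.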